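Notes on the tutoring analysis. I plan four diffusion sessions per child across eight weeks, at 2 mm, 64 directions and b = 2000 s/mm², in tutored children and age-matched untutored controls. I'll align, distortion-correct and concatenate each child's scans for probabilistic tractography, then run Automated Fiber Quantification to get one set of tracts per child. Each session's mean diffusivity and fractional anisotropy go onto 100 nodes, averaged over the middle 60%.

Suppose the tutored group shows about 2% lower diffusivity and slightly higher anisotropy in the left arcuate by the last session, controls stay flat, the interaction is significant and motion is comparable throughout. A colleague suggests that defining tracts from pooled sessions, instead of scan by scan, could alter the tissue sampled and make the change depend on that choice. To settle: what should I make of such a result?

Pooling does more than improve tractography: it fixes one sampling region for each child. That region may differ slightly from what any single scan would give, shifting absolute diffusivity and anisotropy. A constant shift, however, cancels in within-child change. To create the interaction, the region would have to fit early and late scans differently, and do so specifically in tutored children. All sessions contribute to it, and eight weeks should move the arcuate's boundaries by far less than a 2 mm voxel. Separate tracking is more vulnerable, because both noise and changing anisotropy can alter which streamlines are selected at each visit.

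Alignment and distortion correction also smooth the data, and a reference session that is resampled less than the others could show a small artificial difference. The same processing applies to controls, though, whose flat course argues against a bias approaching 2%. Comparable motion removes the obvious reason for registration to differ between groups, while weighting towards the tract core and keeping the middle 60% limit contamination from edges and endpoints.

The result should therefore be accepted as a real, tutoring-associated change in the diffusion properties of the left arcuate. Pooled tract definition is a sound choice that keeps the sampled tissue consistent. Scan-by-scan tracking would probably give the same direction and a similar size with more noise, and is an optional sensitivity check. These measures do not identify the cellular cause, so the finding should not be described specifically as increased myelination.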